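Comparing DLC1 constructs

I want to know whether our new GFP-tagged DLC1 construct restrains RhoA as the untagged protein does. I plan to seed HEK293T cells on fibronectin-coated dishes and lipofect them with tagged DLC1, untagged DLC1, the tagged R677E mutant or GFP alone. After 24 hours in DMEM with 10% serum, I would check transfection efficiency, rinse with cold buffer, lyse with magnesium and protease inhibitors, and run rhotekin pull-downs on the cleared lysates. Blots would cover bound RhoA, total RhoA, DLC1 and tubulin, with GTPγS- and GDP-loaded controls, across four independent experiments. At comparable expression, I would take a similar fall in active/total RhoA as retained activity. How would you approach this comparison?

The tag is our first suspect, since GFP could disturb DLC1 folding, autoinhibition or recruitment to adhesions. That is what we are testing, though, and the comparators suit it. Untagged DLC1 sets the expected effect, GFP alone covers transfection stress, and R677E shows whether a fall depends on GAP activity. Blotting for DLC1 itself lets us compare both forms on one scale.

Next, what do the culture conditions do to RhoA? Serum stimulates it, and fibronectin feeds into it through integrins. Both are shared across dishes, and they give us a baseline from which a fall can be seen. The cold rinse is less innocent, because active DLC1 rounds cells up and HEK293T cells detach easily. We could wash away the strongest responders. However, fibronectin and the early harvest limit that loss, and we measure DLC1 and total RhoA in the same recovered material, so a substantial difference between constructs should be visible.

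Then we come to lysis. Magnesium keeps nucleotide on RhoA, but it also supports hydrolysis, so overexpressed DLC1 could keep working in the tube. That might flatter a construct that is catalytically sound but misplaced in the cell. Still, lysis greatly dilutes both proteins, the usual cold, quick handling slows the reaction, and rhotekin protects RhoA once bound. The GTPγS and GDP controls cannot exclude this effect, although they do confirm selective capture.

Untransfected cells will dilute any fall, which the efficiency check lets us judge. Heavy expression could conceal a modest defect, but that limits a claim of identical potency more than our claim of retained activity.

I would go ahead as planned. If tagged and untagged DLC1 lower active/total RhoA similarly at comparable expression, and R677E does not, I would be fairly confident that the tagged protein retains its ability to restrain RhoA under these conditions.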